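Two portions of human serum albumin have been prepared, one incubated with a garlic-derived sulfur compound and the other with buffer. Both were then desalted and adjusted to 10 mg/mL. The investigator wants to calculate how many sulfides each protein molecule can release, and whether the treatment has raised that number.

Protein gives off sulfide in hot alkali without any reductant. It follows that ascorbate is unnecessary, and in NaOH at 80 °C it actually lowers recovery steeply.

Since release takes time and untrapped sulfide is largely lost, zinc must be present throughout a sustained incubation. Thus 50 µL albumin receives just 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate before 45 minutes of capped shaking at 95 °C.

The sulfide is now insoluble, so sediment it (8,000 g, 2.5 minutes) and wash three times with PBS. Adding 200 µL water and 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine/40 mM ferric chloride in 4 M HCl produces methylene blue over 30 minutes. Absorbance at 663 nm, calibrated with parallel blanks and standards, gives n nanomoles of sulfide.

Because 0.5 mg albumin is about 7.5 nmol, sulfides per molecule equal n/7.5. Expect roughly 18 without treatment, as disulfides also respond. Any excess is additional alkali-labile sulfur, whose identity requires an independent method.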